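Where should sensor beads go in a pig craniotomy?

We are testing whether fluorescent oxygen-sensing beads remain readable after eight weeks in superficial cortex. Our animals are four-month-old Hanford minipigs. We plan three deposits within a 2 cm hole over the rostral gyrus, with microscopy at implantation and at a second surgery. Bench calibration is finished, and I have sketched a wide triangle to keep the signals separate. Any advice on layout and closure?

Put all three deposits in the medial half of the hole, and separate them front to back. A young pig's skull thickens and remodels while the brain tilts relative to it. The lateral part of your triangle could be under bone by week eight, which would look like sensor failure.

1. Position the hole so that your target lies medially within it. Allow clearance for the objective, and avoid the sagittal sinus and its veins.

2. Protect the cortex, since healing dura sticks to it and tears it on removal. Make room by tilting the table 30–45 degrees head-up and bringing end-tidal CO2 to 33–35 mmHg. Slide a flat, transparent PDMS disk 5–10 mm beneath the dural edges and glue it to the dura. Loose disks migrate, sutures tear through, and absorbable collagen should not be relied on to prevent adhesions.

3. Inject through the disk. Map the deposits against the vessels and measure their distances from the rim.

4. Fit a rigid polypropylene ring inside the hole to limit ingrowth. Keep it separate from the disk so that insertion stays gentle. Close the skin over both, because pigs rub their heads on things.

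5. At reopening, match your map and image the most medial deposits first. If one is missing, track its vessels to the rim, widen the hole laterally, resecure the disk, and check fluorescence before blaming the beads.

6. If the entire field is opaque, look for a new membrane beneath the disk. Remove it and replace the disk.

The evidence for medial placement is thin and comes from young castrated male Yucatans. There is no established margin in millimeters, and central sites may or may not stay visible. Repeat the rim measurements in your first Hanford before removing any bone, then use them to confirm the direction and set the offset for the rest.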